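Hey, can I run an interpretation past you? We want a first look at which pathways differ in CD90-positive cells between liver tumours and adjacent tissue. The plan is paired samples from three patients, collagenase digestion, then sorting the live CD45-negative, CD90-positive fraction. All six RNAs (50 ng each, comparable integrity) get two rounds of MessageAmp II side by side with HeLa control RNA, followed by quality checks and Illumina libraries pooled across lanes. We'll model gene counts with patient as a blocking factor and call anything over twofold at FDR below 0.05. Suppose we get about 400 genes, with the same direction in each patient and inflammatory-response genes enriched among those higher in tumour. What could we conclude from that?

The obvious reading is that CD90-positive cells from these tumours have a different expression profile from their neighbours, with inflammatory-response genes more strongly represented.

I did wonder about the two rounds of amplification, which shorten the products, favour 3′ ends and copy some transcripts better than others. To create or reverse your result, though, that bias would have to treat the same transcript differently in tumour and adjacent samples, in all three patients. It depends mainly on sequence, input amount and RNA integrity. You're comparing each gene with itself, using matched inputs processed side by side, so it should largely cancel. Also, 50 ng is ample to keep random copying noise small for all but rare transcripts. Individual fold changes may shift a little, but that won't produce hundreds of consistent differences with a shared biological theme.

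So the obvious reading holds. In these three patients, the tumour CD45-negative, CD90-positive fraction differs at about 400 genes and shows higher inflammatory-response expression, making that pathway a good first choice for follow-up.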